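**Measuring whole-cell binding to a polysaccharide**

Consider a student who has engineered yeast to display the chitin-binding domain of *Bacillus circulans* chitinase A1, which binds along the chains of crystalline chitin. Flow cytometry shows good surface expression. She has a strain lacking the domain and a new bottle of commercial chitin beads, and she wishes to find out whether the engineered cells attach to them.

Bead preparation depends on which part of the polymer a protein recognizes. Lectins that enclose a non-reducing terminal GlcNAc may find too few reachable ends to anchor a cell, and partial chitinase digestion is then used to create more. This student's domain binds along chains, so the ordinary bead surface already offers abundant sites. She should simply wash the beads and use them.

She stains both strains fluorescently and mixes each with beads at 3:1 in binding medium. To 200 µL of suspension she adds 1 mL of medium, inverts the tube and incubates it for two minutes. After another inversion and ten seconds of settling, she discards the liquid, then repeats the wash.

Approximately ten comparable microscope fields per strain provide the fraction attached/(attached + free). Because washing has removed many free cells, this is not the fraction of the input that bound. A value well above the control indicates adhesion through the domain. A value near the control should prompt the usual checks of folding and binding conditions.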